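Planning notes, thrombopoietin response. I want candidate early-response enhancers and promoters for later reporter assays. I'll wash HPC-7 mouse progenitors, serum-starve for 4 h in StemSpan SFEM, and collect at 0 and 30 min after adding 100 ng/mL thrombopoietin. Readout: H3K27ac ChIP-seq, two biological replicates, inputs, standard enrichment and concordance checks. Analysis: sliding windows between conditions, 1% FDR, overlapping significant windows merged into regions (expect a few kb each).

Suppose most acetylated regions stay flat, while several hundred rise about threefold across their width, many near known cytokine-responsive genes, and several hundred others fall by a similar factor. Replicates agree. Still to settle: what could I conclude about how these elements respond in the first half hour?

I first want to know what each library is being scaled against. ChIP-seq measures shares of recovered material, so a global change in acetylation or a difference in pull-down efficiency need not cancel. Could that create these changes? A scaling error moves regions in the same direction, whereas I have a flat majority with groups moving threefold either way, about ninefold apart. For the losses to be really unchanged, nearly every other region would have to have tripled, reproducibly, within half an hour. That is unlikely, and normalising to the stable majority is reasonable.

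Next I wonder whether I am seeing acetylation or just the number of nucleosomes available to carry it. Factor binding can displace a nucleosome or two and lower the signal locally. However, a threefold change across several kilobases would require wholesale gain or loss of nucleosomes. Acetyl groups can turn over within minutes, so altered acetylation is the much easier explanation.

The stimulated cells also differ by an extra 30 minutes in culture and the act of adding cytokine. A vehicle sample would cover that, but extending starvation from 4 to 4.5 hours is unlikely to produce hundreds of threefold changes, with gains near cytokine-responsive genes. The interval is also too short for appreciable division or selection to change the population.

I could therefore conclude that thrombopoietin rapidly and selectively remodels H3K27ac in these starved cells, with several hundred regions gaining and several hundred losing roughly threefold within 30 minutes, averaged over the population. The gains are good candidates for activated enhancers and promoters, and the losses for elements being turned down. I would rank them by effect size, separate promoter from distal regions, and take them into the reporter assays to test whether the sequences themselves confer a transcriptional response.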